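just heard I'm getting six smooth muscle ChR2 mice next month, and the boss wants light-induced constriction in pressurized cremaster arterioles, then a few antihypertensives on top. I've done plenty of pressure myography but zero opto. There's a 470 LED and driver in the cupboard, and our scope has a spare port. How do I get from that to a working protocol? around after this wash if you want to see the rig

Yes, show me after the wash. I'd send the LED through the spare port and objective, and get that working before the mice arrive.

- You'll need a collimator, a roughly 500 nm dichroic and a TTL trigger recorded alongside diameter. If the port is awkward, clamp a fiber above the chamber.
- Track diameter under red light, with a long-pass filter before the camera, and dissect under dim or amber light to avoid activating ChR2.
- Measure power at the vessel plane, aiming to cover about 0.01 to 5 mW/mm², with neutral density filters if needed.
- Use the first mouse to find settings. Develop tone as usual, then try exposures at rising intensity, three to five minutes apart, extending from 10 seconds until diameter plateaus. If constriction fades, try 10 to 20 ms pulses at 10 to 20 Hz.
- Repeat with 1 µM nifedipine and choose an intensity where it blocks at least 95% of the response, even if constriction is modest. Bright light seems to admit calcium through ChR2 itself, making blockers look weak, and also alkalinizes the cells. Aorta's ceiling is about 0.1 mW/mm². Yours may differ, but check intracellular pH before going higher.
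- On fresh segments, get three matching responses before dosing. Use one drug per segment, plus a vehicle time control and a Cre-negative or wild-type vessel for light artifacts.

Start with an L-type blocker as your positive control, remembering that nifedipine degrades in daylight and amlodipine needs up to an hour. The drugs will also reduce myogenic tone, so record absolute diameters and finish calcium-free.

If KCl works but light doesn't, check alignment and reporter fluorescence before using another mouse.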